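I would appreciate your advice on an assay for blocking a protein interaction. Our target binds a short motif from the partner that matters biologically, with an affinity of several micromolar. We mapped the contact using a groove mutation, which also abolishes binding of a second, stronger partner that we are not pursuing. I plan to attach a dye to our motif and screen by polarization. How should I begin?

One mutation disrupts both interactions, which suggests that your stronger partner shares the groove and could supply the tracer. Your own motif would stay mostly free at low protein concentrations and might become insoluble with dye attached. Label an established binding fragment of the stronger partner, check its solubility, and measure Kd. Use enough protein to bind about half of it. Then titrate your motif, unlabeled, to roughly twenty times its expected inhibition constant. A sigmoidal fall toward free-tracer polarization confirms competition and makes your motif the positive control.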